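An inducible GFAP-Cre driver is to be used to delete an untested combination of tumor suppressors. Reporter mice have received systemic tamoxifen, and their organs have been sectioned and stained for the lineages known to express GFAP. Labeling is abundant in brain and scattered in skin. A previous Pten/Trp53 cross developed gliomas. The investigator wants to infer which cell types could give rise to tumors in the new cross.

None of these stains identifies endothelium, so labeled vessel cells can pass for adjacent glia. Expected tumor number is roughly lineage size times recombined fraction times transformation probability. That probability depends on genotype: sparse skin endothelial recombination can be silent with Pten/Trp53 loss, yet almost always yield angiosarcoma when Ptpn12 goes too. The fraction must therefore be measured directly. Find CD31-positive vessels, especially in skin, then score their cells for reporter across several mice. Zero among N cells gives a 95% upper bound near 3/N. Evidence covers only one line, so count your own.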